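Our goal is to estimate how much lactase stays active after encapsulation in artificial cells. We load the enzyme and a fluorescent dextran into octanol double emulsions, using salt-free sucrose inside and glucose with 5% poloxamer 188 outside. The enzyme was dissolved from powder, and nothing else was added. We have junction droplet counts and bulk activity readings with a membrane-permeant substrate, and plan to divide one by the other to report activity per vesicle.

Bulk activity is A = Na + F, where N counts intact vesicles, a is activity per vesicle and F comes from free enzyme. Hence a = (A − F)/N. Every burst droplet lowers N and raises F, so dividing by junction counts could give a plausible answer even with hardly any vesicles.

That possibility matters because your mixture lacks glycerol, and 5% poloxamer can then rupture membranes as octanol dewets. For reasons still unknown, some laboratories get intact vesicles routinely and others almost none. Establish your own outcome by labelling the membranes of a small preparation and looking for retained dextran.

If dextran is mostly outside and vesicles are scarce, try lowering poloxamer to 0.1% w/v externally and 0.02% internally. Should oil caps then persist, use about 1 mm/s flow in a channel slightly shallower than the droplets, enrich the lipid or its anionic share, or finally centrifuge at 2,000 × g for one minute. Support for these salt-free fixes is limited to one setup, so image again.

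Then count filled vesicles for N, assay an equivalent volume of vesicle-free outer solution for F, and calculate a.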